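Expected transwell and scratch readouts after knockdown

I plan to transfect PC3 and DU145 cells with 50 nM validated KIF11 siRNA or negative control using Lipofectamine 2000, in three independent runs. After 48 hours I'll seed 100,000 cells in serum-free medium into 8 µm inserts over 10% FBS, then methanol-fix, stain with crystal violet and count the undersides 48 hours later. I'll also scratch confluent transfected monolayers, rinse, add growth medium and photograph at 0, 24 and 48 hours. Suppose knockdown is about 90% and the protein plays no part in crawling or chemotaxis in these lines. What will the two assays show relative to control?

If I wrongly concluded that KIF11 drives migration, despite good knockdown and a healthy negative control, what would I have missed? KIF11 is Eg5, the motor that separates spindle poles. Losing 90% should arrest many dividing cells with monopolar spindles, leaving them rounded, unable to crawl and liable to die.

My assays run from about 48 to 96 hours after transfection, when that damage should be extensive. With doubling times of roughly 25 to 35 hours, controls could multiply up to three- or fourfold while knockdown numbers stall or fall. Equal seeding doesn't fix this, and neither does the serum-free upper chamber, because serum diffuses through and cells underneath can divide. In the scratch, growth medium supports control proliferation, while rinsing removes loosely attached arrested cells.

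I therefore expect markedly fewer cells under the inserts and slower scratch closure in both lines, reproducibly, even though KIF11 has no role in movement. To test movement itself, I would hold both groups outside mitosis, for example with thymidine started before knockdown takes effect, shorten the assays, and measure viable cell numbers in parallel. Tracking individual living interphase cells should then show normal speed.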